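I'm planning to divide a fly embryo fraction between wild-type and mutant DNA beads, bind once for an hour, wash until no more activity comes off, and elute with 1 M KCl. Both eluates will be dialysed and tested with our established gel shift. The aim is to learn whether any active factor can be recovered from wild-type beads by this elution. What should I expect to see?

Whenever a mixture meets that much surface, weak contacts retain all sorts of molecules. Both eluates will contain unrelated proteins, and some factor may come off the mutant beads. If you were trying to identify it by mass spectrometry, it could be lost in the crowd or rejected for appearing in the control, and I'd suggest crossing the supernatants onto fresh beads.

For that to mislead you, though, your conclusion would have to depend on picking out a protein or on its absence from the control. You only need to recover activity, and your gel shift already recognises it in a mixture.

Go ahead with one round. If the procedure returns active factor, the wild-type eluate will give the familiar band, with its usual competition pattern. A band in the mutant lane wouldn't change that answer.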